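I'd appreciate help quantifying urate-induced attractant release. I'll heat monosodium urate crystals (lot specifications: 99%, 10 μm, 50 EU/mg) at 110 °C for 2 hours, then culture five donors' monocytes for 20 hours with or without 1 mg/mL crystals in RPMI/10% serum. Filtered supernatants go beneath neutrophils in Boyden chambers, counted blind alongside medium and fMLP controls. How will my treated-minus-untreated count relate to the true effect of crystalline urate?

The obvious reading is that the difference measures what the crystals do. Urate crystals can make monocytes release neutrophil attractants such as IL-8, each donor serves as their own control, and blind counting protects the readout.

However, the crystals bring endotoxin with them, so the question is whether there is enough to matter. At 1 mg/mL, a lot containing 50 EU/mg delivers 50 EU/mL, or roughly 5 ng/mL of LPS. Human monocytes in serum respond to roughly 10 to 100 pg/mL, so you are some fifty times or more above that range. Heating at 110 °C for 2 hours will leave most of it active, since dry depyrogenation takes something like 250 °C for 30 minutes.

Only the treated cultures receive this endotoxin, so subtraction does not remove its effect. Over 20 hours it will induce abundant IL-8 by itself. It also induces pro-IL-1β, which crystal-triggered inflammasome activation converts to active IL-1β, driving further chemokine release. These attractants pass through your filter, and the medium and fMLP controls only tell you that the neutrophils migrate properly.

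To isolate the urate effect, buy or grow crystals under pyrogen-free conditions and confirm, with a spike-recovery control, that they contribute less than roughly 0.05 EU/mL to the culture. This is preferable to hotter baking, which can dehydrate and alter the crystals. Then compare untreated cells, clean crystals, LPS alone and clean crystals plus LPS, testing several supernatant dilutions because migration plateaus and can fall at high attractant concentrations. Simply subtracting an LPS-only count from your present result would not work, because the two stimuli interact.

As planned, your difference will most likely overestimate the effect of crystalline urate, possibly by a large margin, and it could be strongly positive even if clean crystals alone did very little.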